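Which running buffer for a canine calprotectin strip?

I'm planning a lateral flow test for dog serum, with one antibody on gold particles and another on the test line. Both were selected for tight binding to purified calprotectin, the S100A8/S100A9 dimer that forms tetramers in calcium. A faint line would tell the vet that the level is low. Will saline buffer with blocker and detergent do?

A line forms when both antibodies grip the target as it exists in serum, which separate affinities cannot guarantee. One tight-binding nanobody pair detects serum C1r only with EDTA. Either the calcium-dependent C1 complex may shield C1r, or another interference needing calcium or magnesium may be responsible.

Calprotectin could behave differently, so run duplicate strips of dog serum, calprotectin-depleted serum and non-saturating purified calprotectin, with and without 5 mM EDTA. Include EDTA if serum lines strengthen, depleted strips stay essentially blank and purified protein still shows. Otherwise, keep your saline buffer.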